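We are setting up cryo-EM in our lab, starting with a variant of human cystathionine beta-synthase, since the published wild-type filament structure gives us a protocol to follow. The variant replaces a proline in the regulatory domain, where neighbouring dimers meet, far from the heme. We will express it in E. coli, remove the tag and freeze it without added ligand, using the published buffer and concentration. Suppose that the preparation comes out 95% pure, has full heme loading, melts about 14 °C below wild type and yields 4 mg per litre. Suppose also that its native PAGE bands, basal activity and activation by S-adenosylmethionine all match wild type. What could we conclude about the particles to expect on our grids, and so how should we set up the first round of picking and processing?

Your results would make it tempting to expect wild-type filaments and copy the published helical workflow, so it is worth asking whether any of them actually reports on filament formation.

The purity, yield and heme loading argue against a grossly misfolded preparation, but the heme is far from your substitution. Normal basal activity and activation by S-adenosylmethionine show that the catalytic core and regulatory switch work. Both can operate within a dimer, so neither establishes that dimers stack.

Native PAGE is your strongest argument for unchanged assembly. However, electrophoresis changes the buffer and concentration and can separate weakly associated subunits. Wild-type filaments and a variant that forms only short assemblies could therefore give the same bands.

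Meanwhile, you have replaced a proline just where neighbouring dimers meet, and the melting temperature has fallen by 14 °C. That need not mean unfolding in a chilled sample, especially one with normal activity. It is compatible with an altered regulatory domain or weaker contacts between dimers, although it proves neither. Using the published buffer and concentration cannot guarantee that an altered interface holds.

You could therefore conclude that you have folded, functional enzyme whose assembly state remains unknown. The risk is that filament tracing or wild-type templates would select a few filaments and overlook most of your protein, while imposed helical symmetry could make the result look misleadingly familiar.

I would run the first round as reference-free single-particle processing. Inspect the raw micrographs, blob-pick over a size range covering dimers and short oligomers, and run 2D classification with both small and large boxes, retaining any filament segments. Then generate several ab initio models without symmetry, moving to helical refinement only for classes that show a real repeat. As one precaution, freeze wild type alongside, so that missing filaments can be distinguished from a problem with your new grid preparation.

I lean towards your seeing more dimers and short oligomers than with wild type. My confidence in that prediction is modest, but this workflow will also reveal filaments if they persist.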